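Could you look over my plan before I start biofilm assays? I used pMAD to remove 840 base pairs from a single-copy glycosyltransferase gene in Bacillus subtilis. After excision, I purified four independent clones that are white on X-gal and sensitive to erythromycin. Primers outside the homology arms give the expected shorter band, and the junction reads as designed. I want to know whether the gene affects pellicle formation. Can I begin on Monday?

Most people would take the cleanest clone and inoculate the assay, but you need more evidence first. During pMAD construction, a clone can acquire a copy of the target elsewhere, even when its parent had only one. Your junction describes the native locus, and your plates describe vector markers. An expressed copy elsewhere could give normal pellicles and make the gene look irrelevant.

1. Design two primers wholly within the 840 deleted base pairs, avoiding stretches shared with other glycosyltransferase genes.
2. Test all four clones alongside parental DNA and a no-template reaction.
3. Amplify an unrelated locus from each clone's DNA, so that a blank lane means something.
4. Confirm plasmid loss with backbone primers.

Proceed with clones that lack both internal and backbone products, provided the parent and unrelated locus amplify and the no-template lane is empty. An internal band could also mean mixed culture or contamination, so restreak, retest fresh DNA and discard persistent positives.

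Displaced copies have been reported only briefly, with no frequency, but you can check before Monday.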